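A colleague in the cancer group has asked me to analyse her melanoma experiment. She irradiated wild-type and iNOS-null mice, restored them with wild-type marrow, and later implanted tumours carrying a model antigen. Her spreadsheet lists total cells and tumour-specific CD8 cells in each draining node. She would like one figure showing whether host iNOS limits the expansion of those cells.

Most people would simply plot specific cells by host genotype. I will wait, because irradiated iNOS-null hosts can lose the lymphocyte trapping that intact knockouts retain, making stronger expansion look weaker. The evidence is slim and comes from infection, so I need to check it here.

I will request tumour-free chimeras of each type, plus unirradiated mice of both genotypes with and without tumours. Then I will divide tumour-bearing by tumour-free geometric mean counts within each group, for total and bystander cells. Similar swelling lets me compare expansion against the intact pattern. If only null hosts fail to swell, her question stays unanswered.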